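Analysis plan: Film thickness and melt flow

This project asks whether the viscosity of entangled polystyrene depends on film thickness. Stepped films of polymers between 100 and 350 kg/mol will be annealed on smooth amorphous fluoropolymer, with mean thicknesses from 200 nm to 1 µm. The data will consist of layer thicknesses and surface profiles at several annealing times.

We will allow for a slip length b of about 300–350 nm, the plateau for these chains on this coating. It scales with monomer size times monomers per entanglement; tens of nanometres describes only short chains. Ignoring it would lower apparent viscosity by 1 + 3b/h₀, where h₀ is mean thickness. That is about sixfold at 200 nm and twofold at 1 µm, creating a false thickness trend. We will therefore obtain viscosity from identical films annealed alongside on bare silicon, fix it, and fit only b on the coating.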